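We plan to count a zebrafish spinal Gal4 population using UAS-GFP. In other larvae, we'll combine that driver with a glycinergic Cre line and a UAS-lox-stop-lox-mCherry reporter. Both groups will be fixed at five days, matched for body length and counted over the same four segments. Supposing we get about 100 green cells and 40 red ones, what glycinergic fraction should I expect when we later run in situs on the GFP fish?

Best answer: Most people would ask whether the larvae are equally developed, but matching age and length takes care of that. My concern is that your prediction links two populations revealed by different transgenes in different fish.

Adding a genetic condition narrows a population on paper. If the reporter changes as well, the cells that you actually see may include some that were invisible before, and a smaller total won't reveal them.

The natural prediction is 40%, which assumes that every red cell would have been green. If, say, fifteen would not, the red cells account for only 25% of the GFP pattern, and you might blame a perfectly good probe for the shortfall. Incomplete recombination could push the other way. In flies, flip-out intersections can apparently label many cells beyond their parent pattern. That evidence is slim and unexplained, so for zebrafish it is just a reason to check.

You therefore have no firm percentage to expect, nor grounds for claiming 60 non-glycinergic cells, until membership is established. Put both reporters in the same larvae with Gal4 and Cre, and look for red cells without green. A nested intersection should give essentially none. For composition, rely on your planned in situ, probing for glyt2 and dividing double-positive cells by all GFP cells in each larva. In the meantime, present the 100 and the 40 as separate counts, each with its genotype, spread and sample size.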